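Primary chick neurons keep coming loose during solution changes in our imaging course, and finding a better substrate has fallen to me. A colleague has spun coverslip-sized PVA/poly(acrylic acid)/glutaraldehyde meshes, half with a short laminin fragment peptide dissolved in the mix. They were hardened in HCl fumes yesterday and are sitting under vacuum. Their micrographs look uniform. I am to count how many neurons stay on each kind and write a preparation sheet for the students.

Students will reach for sterile water, so my first instruction must be: "Place the dry mesh directly in 1 M NaOH and leave it for 12 hours at room temperature. Wear goggles and gloves." Acid hardening makes the mesh water-resistant while leaving the peptide able to diffuse out. Washing first would sacrifice the adhesion benefit with no visible warning.

The sheet will continue with rinses in medium until the pH no longer drifts from fresh medium, mounting, a 12-hour UV exposure and a 6-hour medium soak at 37 °C.

For my comparison, the peptide-free meshes need identical alkali treatment, or I could credit the peptide for an effect of the base. I'll count retained and detached neurons a few hours after plating, following 10 minutes at 50 rpm to dislodge weakly held ones.

I should confirm that this peptide tolerates alkali. If we switch to whole laminin, I'll coat after washing instead. Retention for weeks hasn't been established either, so before preparing a whole term's supply I'd track leakage with a fluorescent version.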